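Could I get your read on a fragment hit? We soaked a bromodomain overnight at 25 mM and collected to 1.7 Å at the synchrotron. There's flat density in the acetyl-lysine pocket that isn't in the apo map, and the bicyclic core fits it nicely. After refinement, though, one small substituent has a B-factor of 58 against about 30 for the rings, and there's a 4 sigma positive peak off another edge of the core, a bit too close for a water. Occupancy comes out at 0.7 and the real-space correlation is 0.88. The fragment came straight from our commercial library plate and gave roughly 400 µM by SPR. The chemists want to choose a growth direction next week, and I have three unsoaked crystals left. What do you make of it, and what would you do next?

The hit looks real, but my bet is that the core is modelled in the wrong orientation. A substituent with twice the ring B-factor, plus a peak too close for water, suggests that group belongs in the peak. Two overlapping poses are next most likely, followed by a regioisomer in the library well.

1. Remove the ligand, refine and calculate an omit map. Check whether the peak lies a bond length from a ring atom, and look for anomalous signal if the fragment contains sulfur, chlorine or bromine.
2. Refine each flip that fits. The right one should clear the peak, even out the B-factors and make sense against the conserved asparagine and the water bridging to tyrosine.
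3. If each pose leaves a peak at the other position, model both, with occupancies totalling about 0.7.
4. Run proton NMR on the stock or the same lot this week, adding NOESY or HMBC if needed, since mass won't distinguish isomers. If only an isomer fits the map, buy it and repeat the SPR.

If the fragment happens to be a quinoline N-oxide and no flip fits, try refining the 2-quinolone even if the stock is clean, since the oxygen can migrate to the adjacent carbon, possibly during X-ray exposure.

Keep the crystals until the checks are done. If it remains ambiguous, soak two with verified material at 50 mM, if solubility and DMSO tolerance allow. Have the chemists wait for these checks, because a flip changes the growth vectors. If both poses persist, test one analogue along each direction.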